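A cell biologist would assume that a drug which blocks an enzyme leaves its quantity alone. But hours of treatment with certain inhibitors can reduce the kinase AKT, for reasons still unexplained. Use total AKT as your constant, and everything measured against it is inflated.

A plant biologist makes a similar bet, that a reducing agent will drive a peroxide sensor to its minimum. In leaves with unusual redox balance it can do the reverse, probably by eliciting peroxide, so oxidation is underestimated. Both have trusted a fixed point that moves with the specimen's condition.

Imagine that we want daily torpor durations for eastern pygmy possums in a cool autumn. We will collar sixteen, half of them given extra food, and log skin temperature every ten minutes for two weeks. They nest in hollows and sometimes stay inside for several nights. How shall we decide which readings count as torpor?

We need a fixed point from each animal, and if treatment shifts it, the treatment effect is distorted. Ours is normal skin temperature. Should unfed possums supply colder values, their cutoffs will sink, we will miss their torpor, and food will seem to matter less than it does.

Bats in cool climates can show cold skin for days and even as they emerge, defeating both the mode and the pre-departure reading. Possums may do likewise, so compare those values with their warm spells. As a provisional cutoff, use each animal's 80th percentile of all readings minus 3°C, an unvalidated rule taken from bats. Check in both feeding groups that this percentile is truly warm. Where a trace has no warm readings, no percentile will do, and you need simultaneous core temperature or metabolic rate.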